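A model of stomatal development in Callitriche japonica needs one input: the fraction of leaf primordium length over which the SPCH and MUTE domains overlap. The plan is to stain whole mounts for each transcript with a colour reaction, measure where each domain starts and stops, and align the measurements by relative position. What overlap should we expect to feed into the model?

Expect a value that may be too small. A cell is scored when its signal becomes visible above background, so a stain's edge marks the last detected cell.

Let SPCH run from the base to s, and MUTE from a to b, all as fractions of length. Then:

overlap = max(0, min(s, b) − a).

Underestimating s can therefore shrink or erase the overlap. In these primordia, colour shows SPCH only at the very base, while tyramide fluorescence with clearing and confocal imaging also shows it apically, overlapping MUTE.

Measured s could depend on stage, preparation or detection. To isolate detection, hold the others fixed: hybridize one size-matched batch with one DIG probe under the fluorescence protocol. Then divide it among normal colour development, extended development and fluorescence. Background can differ among these, so each requires a sense control, and fluorescence counts only as clustered granular dots absent from that control.

If s agrees throughout, keep the normal stain. If extended development cleanly matches fluorescence, it may suffice. If fluorescence alone extends s, calculate the model's input from fluorescence.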